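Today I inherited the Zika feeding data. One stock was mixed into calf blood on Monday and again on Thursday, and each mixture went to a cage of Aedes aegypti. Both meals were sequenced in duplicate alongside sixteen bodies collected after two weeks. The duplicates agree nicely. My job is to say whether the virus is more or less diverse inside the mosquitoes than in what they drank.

Matching duplicates could share damaged RNA. A blood batch can add spurious low-frequency G>U, possibly through oxidation, and overstate starting diversity. That explanation is unproven, so my own spectra must decide. At equal depth, I will tally all twelve changes in genome orientation, normalize each by coverage of its original base, and compare Monday, Thursday and the bodies. Dispersed G>U enriched only in a meal means switching to the clean meal or sequencing the stock. I will also recompute 1 − Σp² from allele frequencies, with and without G>U throughout. Similar spectra need no correction.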